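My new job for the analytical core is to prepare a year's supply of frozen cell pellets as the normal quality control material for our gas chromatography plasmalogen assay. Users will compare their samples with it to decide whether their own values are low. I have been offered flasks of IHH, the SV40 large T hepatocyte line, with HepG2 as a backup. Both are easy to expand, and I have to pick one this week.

This material will define normal, so its plasmalogen content matters more than how easily it grows. IHH is a poor candidate because it has no detectable PEX7. Without that receptor, alkyl-DHAP synthase and other proteins carrying peroxisomal targeting signal 2 stay in the cytosol, and plasmalogens are markedly depleted. A deficient sample could pass as healthy against those pellets. Neither catalase staining nor β-oxidation would warn me.

I cannot simply fall back on HepG2. Its import works, but its plasmalogen levels differ between labs and can be very low.

I will therefore bank control skin fibroblasts. If users want a liver reference too, I will first run our HepG2 in the same assay as the fibroblasts, dividing C16:0 dimethylacetal by C16:0 fatty acid methyl ester, and likewise for C18:0. I will accept it only if the ratios are comparable.

IHH might make a useful low control. The evidence comes from a single stock, so I will confirm that ours has low ratios and diffuse thiolase alongside punctate catalase.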